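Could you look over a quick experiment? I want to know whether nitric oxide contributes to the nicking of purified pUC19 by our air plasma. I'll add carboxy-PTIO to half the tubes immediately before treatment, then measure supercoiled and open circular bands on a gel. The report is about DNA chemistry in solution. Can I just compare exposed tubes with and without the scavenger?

Yes. That comparison fails when applying a scavenger causes damage by itself, as happens when embedded human lymphocytes are incubated with carboxy-PTIO from a distilled-water stock. Results in cells vary between labs, so cell work needs its own unexposed, scavenger-only check. You, however, are adding it to purified plasmid just before exposure and asking only about naked DNA, where the comparison works. Use about 0.1 mM, run your normal untreated lane, and compare supercoiled fractions. Read any preserved supercoiling as protection, supporting a role for nitric oxide in solution.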